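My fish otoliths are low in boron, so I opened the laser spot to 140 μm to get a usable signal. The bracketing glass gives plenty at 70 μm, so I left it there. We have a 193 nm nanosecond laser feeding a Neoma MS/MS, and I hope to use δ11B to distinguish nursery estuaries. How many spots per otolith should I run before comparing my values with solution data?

First rerun with one beam diameter for both otoliths and glass, keeping them within 10 μm. On your setup, a carbonate beam wider than the glass beam tends to raise δ11B, the reverse of what plasma loading predicts, and extra spots cannot average that away. If the otoliths need 140 μm, use that on the glass too, then confirm accuracy with a known carbonate. Keep the diameters equal even if otolith ablates faster, because size matters more here than mass removed. Don't subtract a borrowed offset, since evidence is limited and the rise varies with material.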